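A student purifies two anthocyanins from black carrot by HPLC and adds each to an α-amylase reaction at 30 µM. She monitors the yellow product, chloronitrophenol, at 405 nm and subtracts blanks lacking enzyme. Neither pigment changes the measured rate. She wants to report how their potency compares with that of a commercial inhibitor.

**1. Has she shown that they are inactive?**

No. Even purified black carrot pigments can inflate apparent product release and mask inhibition, which her blanks cannot correct.

**2. What should she measure next?**

She should inject enzyme once into substrate in a calorimeter, with and without pigment, and record until the reaction ends. Rate equals starting substrate concentration × baseline-corrected power ÷ total heat.

**3. Which result should she rank by?**

Evidence across labs is mixed, so she should compare both methods at 30 µM. If only calorimetry detects inhibition, she should use its ranking.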